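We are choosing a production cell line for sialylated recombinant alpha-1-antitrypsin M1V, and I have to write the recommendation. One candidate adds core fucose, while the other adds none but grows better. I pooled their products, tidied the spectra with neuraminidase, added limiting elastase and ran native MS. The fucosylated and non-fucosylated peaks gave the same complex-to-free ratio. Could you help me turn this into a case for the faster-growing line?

Hold the decision until you have compared the products with their sialic acids attached. In M1V, desialylation erases core fucose's advantage in forming elastase complexes, apparently because fucose acts through the glycan tips. Your tie therefore cannot establish equivalence.

Give untreated and digested aliquots the same limiting dose in three independent experiments. For resolved pairs differing only by fucose, divide the fucosylated form's complex-to-free ratio by its partner's. Weigh the untreated result against growth, since that represents your product. A value reliably above one means that omitting fucose reduces relative complex formation.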